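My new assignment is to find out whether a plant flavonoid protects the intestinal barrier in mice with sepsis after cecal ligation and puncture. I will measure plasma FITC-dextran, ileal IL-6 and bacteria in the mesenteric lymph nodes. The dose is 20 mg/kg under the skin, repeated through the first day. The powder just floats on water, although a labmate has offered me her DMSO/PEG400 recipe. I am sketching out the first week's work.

First I will look for a vehicle without DMSO or PEG, however well her recipe dissolves the powder. Both are anti-inflammatory, and PEG400 inhibits Pseudomonas at everyday formulation strengths. Together they can lower gut leakage, cytokines and organ counts from a remote injection site, which covers everything I am measuring. Giving controls the same mixture would not rescue me, because the flavonoid cannot prevent damage that the solvent has already prevented.

At 10 mL/kg, I need 20 ÷ 10 = 2 mg/mL. I will sonicate the powder into 10–20% w/v sulfobutylether-β-cyclodextrin, check pH and tonicity, filter the clear solution, and confirm concentration and stability. My fallback is a carboxymethylcellulose suspension, which must never go intravenously.

The evidence is narrow, and mixed gut flora may behave differently. I will therefore check the vehicle on growth curves of representative isolates, then against equal-volume saline in septic mice with my actual regimen. Healthy mice could not show masking. I will proceed only if the shifts are minor beside my expected effect, keeping both control groups.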